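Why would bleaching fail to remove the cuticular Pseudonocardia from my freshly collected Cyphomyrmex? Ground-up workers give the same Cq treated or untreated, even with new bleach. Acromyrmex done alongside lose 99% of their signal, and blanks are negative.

My best bet is that your Pseudonocardia is in the gut, out of reach of the bleach. Wild Cyphomyrmex and other early-diverging attines can carry it internally with little or none on the cuticle, whereas Acromyrmex carries it as an exposed bloom. Grinding mixes the two compartments, and gut and cuticular strains have nearly identical 16S, so a match won't reveal location. Any white bloom on your Cyphomyrmex could be other Actinobacteria.

This may vary with species and population, so dissect about six treated and six untreated workers per colony, from a few fresh colonies. Run the propleural plates, remaining mesosoma and legs, head, and gut separately, using clean tools and pooling if the signal is weak. Signal mainly in the gut, with little even on untreated cuticle, means there was little for the bleach to remove. If the head dominates, dissect out the infrabuccal pocket, where groomed material collects.

Persistence on the plates points to the second possibility, sheltered cuticular cells. Cyphomyrmex have sculptured cuticle with scale-like hairs, often carrying a film of dirt, and attines can house bacteria in cuticular crypts. Trapped air, wax or debris could protect those cells. Your control shows that the bleach works, but not that it wets both ants equally, and even removing half the target shifts Cq by only one cycle.

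Third, your primers may be amplifying something else inside Cyphomyrmex, such as a related actinobacterium. Sequence the product from treated ants, and change to a more specific assay if it isn't Pseudonocardia.

If treated cuticle is positive, vortex or briefly bath-sonicate workers in 0.1% Tween 20, dip in 70% ethanol for 30 seconds, then agitate in 1% sodium hypochlorite with Tween for two minutes and rinse three times. Watch under the microscope, because a silvery film means trapped air. Try five and ten minutes too, since qPCR detects dead cells until their DNA is destroyed, and track an ant gene to spot bleach getting inside.

If the source is still unclear, FISH on sections will locate the cells. From here on, compare dissected tissues directly, since bleach resistance alone doesn't prove that the bacteria are internal.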